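A stronger PGP9.5 band after a heart attack looks like nerve growth, because PGP9.5 is a standard nerve marker. However, mouse heart muscle makes this protein too, and makes more after injury. The band could rise while nerves disappear.

CD4 sets a similar trap. It is used to count helper T cells, but in rat spleen a large group of B cells also carries it and swells the total. Each marker has more owners than its reputation suggests.

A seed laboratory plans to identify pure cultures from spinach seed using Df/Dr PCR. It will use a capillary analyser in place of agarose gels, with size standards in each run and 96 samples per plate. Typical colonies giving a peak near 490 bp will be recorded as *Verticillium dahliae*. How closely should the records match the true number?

Identity again hangs on one feature, so all its owners will be added together.

| Marker | Intended owner | Other owner |
|---|---|---|
| PGP9.5 | Nerves | Muscle |
| CD4 | T cells | Some B cells |
| 490 bp peak | *V. dahliae* | Possibly other seed fungi |

Suspect an overcount, of unknown size in this material. Sharper sizing can't be assumed to help, since it measures only length.

**What to learn:** On gels, Df/Dr can give the same band from the lookalike *Gibellulopsis nigrescens*, and also from *V. isaacii* and *V. longisporum* A1/D1. The cause is unresolved, and a positive is presumptive even with typical morphology.

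**What to do:** Sequence each candidate with ITS1/ITS4. Build a bootstrapped tree with trusted references for all ten *Verticillium* species and *G. nigrescens*. Require both placement with *V. dahliae* and a negative A1f/A1r test for *V. longisporum*.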